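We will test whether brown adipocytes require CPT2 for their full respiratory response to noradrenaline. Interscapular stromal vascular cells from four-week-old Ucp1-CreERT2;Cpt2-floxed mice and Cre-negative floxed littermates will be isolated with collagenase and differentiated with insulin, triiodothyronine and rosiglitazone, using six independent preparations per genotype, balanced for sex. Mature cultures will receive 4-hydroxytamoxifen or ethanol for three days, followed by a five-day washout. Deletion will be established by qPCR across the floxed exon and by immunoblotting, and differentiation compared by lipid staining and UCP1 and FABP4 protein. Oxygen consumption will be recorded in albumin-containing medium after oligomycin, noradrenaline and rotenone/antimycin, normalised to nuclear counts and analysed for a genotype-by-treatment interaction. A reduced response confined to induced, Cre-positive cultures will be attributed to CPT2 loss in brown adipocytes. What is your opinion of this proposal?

Let's start with the floxed allele and work toward the oxygen trace. Stromal vascular cultures contain cells that never become adipocytes, and these will keep their CPT2 because they never switch on Ucp1. That could dilute the apparent deletion, but such cells contribute little to noradrenaline-stimulated respiration. Among the adipocytes, rosiglitazone and triiodothyronine should drive the promoter well. Mitochondrial protein can outlast its gene, but we allow eight days from first exposure and check by immunoblot, so leftover enzyme would be visible.

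Next we follow the fatty acids that noradrenaline releases. They can be oxidised, re-esterified or exported, and if they accumulate they can uncouple mitochondria independently of UCP1. The albumin captures much of that surplus. Oligomycin should leave the response intact, because UCP1 bypasses ATP synthase, although fatty acid activation then leans on glycolytic ATP in every group. Without CPT2, acylcarnitines may build up and glucose may partly substitute as fuel. Both are consequences of losing the enzyme, so neither undermines a test of whether it is required for the full response.

Then we ask what else could lower the final number. Rotenone and antimycin let us subtract non-mitochondrial oxygen use. Nuclear counts include undifferentiated cells, but induction follows differentiation, each preparation has its own ethanol comparison, and lipid, FABP4 and UCP1 would reveal a loss of adipocytes or thermogenic identity. Hydroxytamoxifen may linger in lipid droplets despite washout, but the Cre-negative cultures share that exposure, and the interaction accounts for it. Activated Cre itself is the one influence not separately controlled. However, a brief pulse in largely non-dividing cells, followed by five days of recovery, is unlikely to impair respiration while sparing cell number and those markers.

I would go ahead as planned. I am fairly confident that the remaining risks are small, and that a reduced response confined to induced, Cre-positive cultures, with deletion confirmed and differentiation comparable, can reasonably be attributed to CPT2 loss in brown adipocytes.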